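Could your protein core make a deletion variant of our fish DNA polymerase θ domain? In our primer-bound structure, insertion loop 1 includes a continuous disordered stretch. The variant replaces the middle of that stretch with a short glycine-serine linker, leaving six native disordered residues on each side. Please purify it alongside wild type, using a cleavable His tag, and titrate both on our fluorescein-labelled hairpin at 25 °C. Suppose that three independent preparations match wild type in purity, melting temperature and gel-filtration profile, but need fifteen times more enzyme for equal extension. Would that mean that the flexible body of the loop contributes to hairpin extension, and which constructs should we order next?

A fifteenfold increase in required enzyme is large compared with ordinary concentration errors of 10 to 20 percent. Even removing aromatic residues would shift the extinction coefficient of so large a domain only modestly. Explaining the result through damaged protein would require about 93 percent of the variant to be inactive in each of three preparations, despite normal purity, melting and gel filtration. That is implausible as a purification accident, and the matched melting temperatures give no reason to suspect selective unfolding at 25 °C.

The main structural concern is whether the shortened loop pulls on its ordered anchors. Twelve retained residues, at about 3.5 Å each, can span roughly 40 Å before the linker is counted. Disordered flanks of that length should provide ample slack for a loop leaving and rejoining the same domain. The ordered residues and their immediate neighbours are also preserved, so strain or loss of a resolved primer contact is an unlikely explanation.

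The cleavable tag and fluorescein label are common to both proteins, so neither is a likely source of the difference. Substrate exhaustion would compress a comparison at one enzyme concentration, but titrating to equal extension avoids that problem. The shift could arise from weaker binding, poorer positioning of the primer end or slower catalysis. All count as contributions to extension, and disorder in a structure is compatible with transient DNA contacts.

What remains is which property of the segment matters, since deletion removes length, charge and specific side chains together. These can be separated with substitutions that retain the native length.

Yes, that result would show with good confidence that the flexible body of the loop contributes to extension of this hairpin. Make and assay the variant as planned. Next, order three full-length versions of the deleted segment: a glycine-serine replacement to test length alone, a scrambled sequence to test residue order, and one with its lysines and arginines changed to serine to test positive charge.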